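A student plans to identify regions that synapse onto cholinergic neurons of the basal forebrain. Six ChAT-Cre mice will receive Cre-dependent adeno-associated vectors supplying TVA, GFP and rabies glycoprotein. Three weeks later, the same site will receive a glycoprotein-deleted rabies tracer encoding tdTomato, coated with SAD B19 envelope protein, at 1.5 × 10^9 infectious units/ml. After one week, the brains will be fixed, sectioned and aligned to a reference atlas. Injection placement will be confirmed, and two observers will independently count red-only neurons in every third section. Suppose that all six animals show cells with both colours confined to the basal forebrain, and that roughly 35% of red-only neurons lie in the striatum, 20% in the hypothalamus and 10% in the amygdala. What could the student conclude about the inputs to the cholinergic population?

The student could not conclude that these regions synapse onto the cholinergic neurons, or that the percentages describe their inputs. The red-only cells may include true inputs, but these cannot be distinguished from neurons that took up the tracer directly.

The deciding question is whether the tracer needs TVA to enter a cell. In standard monosynaptic tracing it does, because it is coated with EnvA, for which mouse neurons have no receptor. This stock instead carries the SAD B19 envelope protein, which is rabies glycoprotein itself. It enters ordinary axon terminals at the injection site and labels their cell bodies retrogradely, regardless of Cre or TVA. Deleting the glycoprotein gene limits onward spread but does not prevent this first entry. At 1.5 × 10^9 infectious units/ml, direct labelling should be substantial, and it will include neurons that contact the many neighbouring GABAergic and glutamatergic cells.

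Finding double-labelled cells only in the basal forebrain does not resolve this, since it merely reflects where the helper vectors expressed GFP. Accurate placement, independent counting and agreement among six mice would all reproduce the same mixture.

The data support only the claim that neurons in the striatum, hypothalamus and amygdala project to the injected area. To identify inputs to the cholinergic cells, the student should use the standard EnvA-coated tracer, with Cre-negative and glycoprotein-omitted controls that should show almost no distant labelling.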